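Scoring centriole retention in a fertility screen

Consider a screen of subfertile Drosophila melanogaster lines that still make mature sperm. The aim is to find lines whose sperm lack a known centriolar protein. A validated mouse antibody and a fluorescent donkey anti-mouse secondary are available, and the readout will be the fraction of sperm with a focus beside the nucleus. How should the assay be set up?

Ordinarily, every focus would count as retained protein, but this can make a deficient line look normal. Most goat and donkey IgG conjugates mark the centriolar region of mature fly sperm by themselves. Controls read in spermatocytes or early spermatids can miss this entirely.

Chicken IgY and alpaca VHH secondaries avoid the false focus. Their detection efficiency here is not established, so confirm that wild-type sperm stain before scoring losses. Run the screen with an IgY or VHH anti-mouse conjugate, and read the no-primary control in mature sperm.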